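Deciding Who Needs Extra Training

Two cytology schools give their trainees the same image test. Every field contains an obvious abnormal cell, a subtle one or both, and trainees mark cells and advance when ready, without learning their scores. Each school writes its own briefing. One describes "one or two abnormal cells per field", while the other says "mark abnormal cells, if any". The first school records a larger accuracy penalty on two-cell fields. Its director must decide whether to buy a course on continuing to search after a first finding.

Most people would compare the penalties and prescribe training where the penalty is larger. However, the first briefing guarantees a find. Without feedback, that keeps empty-handed trainees searching and lifts their single-cell scores, but it offers no reason to continue after one cell is marked. The penalty can thus grow with no loss on two-cell fields.

Separate the components before spending anything. Each trainee's penalty is the product of the obvious-alone and subtle-alone hit rates, minus the proportion of two-cell fields fully marked. If the schools differ only in that product, poorer second-cell detection has not been shown.

Then test both schools, preferably using fresh trainees, under one briefing that allows zero, one or two abnormal cells. Include normal fields, accept unmarked submissions, and derive single-cell fields from the two-cell images. Check that misses do not take much longer than hits, which would suggest reluctance to leave empty-handed.

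The evidence comes from undergraduates in timed laboratory searches, so that check matters here. Common wording makes the schools more comparable, although no wording removes expectations.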